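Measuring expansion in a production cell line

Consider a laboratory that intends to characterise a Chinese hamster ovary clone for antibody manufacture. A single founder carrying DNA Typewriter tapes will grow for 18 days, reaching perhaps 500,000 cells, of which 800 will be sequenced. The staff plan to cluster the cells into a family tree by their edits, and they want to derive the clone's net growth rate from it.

The growth rate will be read from branching times, so the way the tree gets its dates matters most. The tempting route is to keep a UPGMA topology and refit its branch lengths with the SciPhy editing model. In HEK293T cells recorded with DNA Typewriter, this more than doubles constant-rate growth estimates, although simply rescaling the same tree gives plausible growth. Why the refitted times go wrong is unsettled. The growth effects described here are established for HEK293T, so for hamster cells use the following as a starting procedure, with the final check.

1. Infer topology and times jointly with SciPhy in BEAST 2. Give each tape its own editing rate, allow unequal insertion probabilities, and fix the origin at 18 days. Budget about two weeks per 1,000 cells, and subsample larger sets, which may not converge.

2. Estimate the sampling fraction in the constant-rate model. In HEK293T, fixing it at sequenced cells over counted cells lowers growth by about a sixth and implies about tenfold too few cells. Treat the estimate as an effective parameter, which need not equal 800/500,000.

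3. If the joint run is unaffordable, build a UPGMA tree from distances that respect edit order. Multiply each branch by 18 divided by the root height, and fit a birth-death-sampling model with those times fixed, still estimating the fraction. In HEK293T this gives growth slightly above the joint value, but places branchings up to several days earlier, so do not report node dates.

4. Calculate r as birth rate minus death rate. Compare exp(18r) with the harvest count, and ln(2)/r with the line's known doubling time. Half a million cells corresponds to about 0.73 per day, or a doubling every 23 hours. If rates vary over time, examine each period's doubling too, because unrealistic early growth can still reproduce the count.

Report the rate once it passes both comparisons.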